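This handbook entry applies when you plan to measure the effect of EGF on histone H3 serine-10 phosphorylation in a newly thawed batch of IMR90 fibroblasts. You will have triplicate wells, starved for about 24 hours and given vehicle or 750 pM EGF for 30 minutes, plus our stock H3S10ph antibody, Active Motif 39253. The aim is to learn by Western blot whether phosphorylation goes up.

1. Obtain an H3K9me2S10ph antibody too. The detectable increase under these conditions involves tails dimethylated at lysine 9, which our stock antibody cannot bind.
2. Test both on unmodified, K9me2, S10ph and K9me2S10ph peptide spots to confirm their specificity.
3. Blot every lysate with both. Results vary between laboratories, so your batch needs checking.
4. Normalize each mark to loading and its own vehicle mean, because antibodies' raw signals are not comparable.
5. Read the blots together, since each misses one form. Log a rise in the dual mark alone as a response.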